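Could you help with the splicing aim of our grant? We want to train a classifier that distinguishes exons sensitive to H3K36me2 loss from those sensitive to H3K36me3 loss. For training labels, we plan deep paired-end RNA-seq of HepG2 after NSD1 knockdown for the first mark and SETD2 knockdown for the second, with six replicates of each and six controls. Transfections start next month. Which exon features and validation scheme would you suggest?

Your training labels need attention first. NSD1 is close to silent in HepG2, with no more than about one transcript per hundred of TBP. Your dimethylation class would probably contain noise and siRNA side effects, which a classifier could learn and even reproduce in cross-validation.

1. Convert NSD1, NSD2, SETD2 and TBP to parts per million of the protein-coding total in two untreated HepG2 datasets. Flag targets under about 1.

2. Before assigning libraries, compare your culture with an expressing line by immunoblot and RT-qPCR, checking raw Cts against no-RT wells. Stocks may differ, so published phenotypes won't settle this. An NSD1 band of the expected size that responds to knockdown justifies keeping it.

3. Failing that, give those six libraries to NSD2, provided it passes. It may supply much of the dimethylation here, but confirm that each knockdown lowers its intended mark relative to total H3.

4. Label only exons that respond to two independent siRNAs. Then train on splice-site strength, exon length and GC content, holding out whole chromosomes, and test transfer in cells that express NSD1.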